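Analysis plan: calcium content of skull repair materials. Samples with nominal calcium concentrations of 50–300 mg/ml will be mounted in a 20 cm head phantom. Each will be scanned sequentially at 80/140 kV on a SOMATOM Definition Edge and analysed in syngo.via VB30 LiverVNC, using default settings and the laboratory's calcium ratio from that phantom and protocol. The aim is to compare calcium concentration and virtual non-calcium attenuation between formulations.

Choice of settings. LiverVNC's iodine beam-hardening correction biases calcium measurements at abdomen size. It interprets the entered ratio as a head-sized value and applies a size adjustment appropriate to iodine, which is too much for calcium. Sequential scans then underestimate concentration by approximately a fifth, and split-filter values can saturate. Such work calls for disabling the correction and using a ratio matched to size and technique.

The present samples will be in a 20 cm phantom, and the ratio comes from that same size. There is almost no size difference for the software to correct, so the overcorrection does not arise. Acquisition is sequential, so the smaller errors that can affect split-filter scans even at head size do not apply either. The standard processing is appropriate.

Procedure.

1. The phantom will be centred in the scanner, and all samples will be imaged with the same acquisition and reconstruction settings.
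2. The 80 and 140 kV series will be loaded into LiverVNC, with the beam-hardening correction left on.
3. The laboratory's head-derived calcium ratio will be entered. This is the slope of low-energy against high-energy HU across concentrations, and is about 1.52 for this scanner and technique.
4. A region of fixed size will be placed in the centre of each sample, clear of its edges, and copied to the same slices in each output series.
5. Mean calcium concentration and mean virtual non-calcium HU will be recorded for every sample.
6. Results will be summarised by formulation, with differences between formulations and their confidence intervals. The sample will be the unit of analysis.

Reporting. The methods section will state the phantom diameter, technique, software version, ratio and correction setting. No additional size calibration is needed, and all samples will be processed with the default correction on and the existing head-derived ratio.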